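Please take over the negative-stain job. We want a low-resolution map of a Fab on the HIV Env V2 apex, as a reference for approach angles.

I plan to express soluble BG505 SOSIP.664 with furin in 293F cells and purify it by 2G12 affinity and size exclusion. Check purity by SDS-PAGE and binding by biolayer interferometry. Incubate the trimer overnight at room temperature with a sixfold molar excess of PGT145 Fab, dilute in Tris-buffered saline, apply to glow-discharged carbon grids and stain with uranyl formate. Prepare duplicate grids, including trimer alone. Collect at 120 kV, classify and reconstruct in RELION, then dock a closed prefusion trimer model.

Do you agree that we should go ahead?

The first thing I want to settle is whether this trimer presents the epitope. PGT145 needs a closed, properly assembled apex with the N160 glycans. BG505 SOSIP.664 made with furin in 293F cells should provide both. Purification on 2G12 does not select for closed trimers, but this construct is predominantly native-like, and size exclusion removes most aggregates and smaller species. The Fab's long binding loop normally carries sulfated tyrosine, so its source could affect affinity, but interferometry would reveal a serious defect.

Dilution for grids could let some Fab dissociate, and uranyl formate is acidic. However, the sixfold excess favours occupancy, the stain fixes particles quickly, and unbound trimers can be classified out. Free Fab is small enough to reject during processing. This stabilized trimer should also tolerate a night at room temperature, and the trimer-only grids provide a check on its appearance.

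The more interesting issue is symmetry. Many Env reconstructions use threefold averaging because each protomer carries its own Fab. PGT145 instead binds once per trimer, reaching down almost along the threefold axis and contacting all three protomers. Excess Fab will not change that. Imposing C3 would average the flattened Fab into a plausible-looking central column and erase its tilt, which is the very thing you want to measure. Your plan does not call for C3, so this is a setting to specify rather than a flaw in the design.

Finally, I wonder whether negative stain gives enough detail. At roughly 20 Å it will not resolve loops or glycan contacts, but a Fab projecting from the apex should be clear enough for an approximate angle. A closed prefusion model is the appropriate one to dock.

I agree that we should go ahead, with the single precaution of keeping classification and refinement of the complex in C1. I am fairly confident that the remaining risk of a misleading map is low.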